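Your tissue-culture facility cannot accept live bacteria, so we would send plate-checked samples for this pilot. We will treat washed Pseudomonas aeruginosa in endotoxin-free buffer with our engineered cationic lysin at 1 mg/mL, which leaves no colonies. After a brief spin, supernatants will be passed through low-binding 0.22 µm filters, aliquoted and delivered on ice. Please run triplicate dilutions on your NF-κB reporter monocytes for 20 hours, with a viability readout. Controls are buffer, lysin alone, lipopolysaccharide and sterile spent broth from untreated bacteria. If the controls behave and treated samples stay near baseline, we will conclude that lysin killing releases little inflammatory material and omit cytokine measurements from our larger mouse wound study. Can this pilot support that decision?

The absence of colonies tells us the bacteria are dead, and the viability readout should catch a low signal caused by dying monocytes. Lysin alone will show whether the protein itself stimulates them. So a flat result would be credible for whatever reaches the wells. But how much of the killed bacteria would reach them?

Much of the inflammatory activity of Pseudomonas comes from lipopolysaccharide, which is negatively charged, and you are adding a cationic protein at 1 mg/mL. Even a suspension of a billion cells per mL would carry only tens of micrograms of lipopolysaccharide per mL, so the lysin would probably be in large excess. It could bind and aggregate that material, or leave it attached to dead cells, since killing need not break the envelope into soluble pieces. The spin and filter would then remove it. A low-binding membrane limits adsorption, but still stops corpses and large aggregates. Whatever passes through could also be masked by bound lysin and signal poorly.

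Would the controls reveal any of that? The lipopolysaccharide shows that the monocytes respond to free endotoxin. The spent broth shows that material shed by growing bacteria is detectable. Neither contains lysin, so neither suffers the losses that might affect your treated sample. Every control could behave perfectly while most of the inflammatory material sits in the discarded pellet.

Could that sequestration be a real benefit, though? It might be, but nothing spins or filters a wound. The dead bacteria stay there for phagocytes to ingest, while proteases, dilution and host lipopolysaccharide-binding proteins may free what the lysin was holding. We could spike lipopolysaccharide into treated suspensions before the spin to look for loss or masking, but even full recovery would leave the debris untested. And plate-checked, unfiltered material would still tell us only about one cell line over 20 hours.

A near-baseline result would therefore show only that little NF-κB-stimulating activity is detectable in the filtrate with lysin present. This pilot cannot support the omission, so keep the cytokine measurements in the mouse wound study.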